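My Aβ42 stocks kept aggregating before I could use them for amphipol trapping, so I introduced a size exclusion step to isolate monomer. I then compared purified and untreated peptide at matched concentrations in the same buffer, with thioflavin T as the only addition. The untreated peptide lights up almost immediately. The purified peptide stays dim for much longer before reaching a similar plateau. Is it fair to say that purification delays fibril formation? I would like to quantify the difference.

Yes, and ordinary kinetic analysis will do. A dim trace becomes suspect when the sample contains something that might keep dye off fibrils. Non-ionic amphipol mixed with Aβ42 monomer can leave fluorescence low despite abundant fibrils, perhaps by covering them. Because it also gives a low signal when it holds detergent-formed oligomers in a fibril-free state, those samples need microscopy. In your comparison, the dye was the only addition, so that ambiguity does not arise.

Subtract the buffer and dye blank from every trace. Find the time at which each curve passes halfway between its baseline and plateau, measuring from the start of incubation. If the untreated peptide is already past halfway at the first reading, give that time as an upper limit. Repeat with independent preparations, and report the difference in half-times with its spread, alongside the unnormalized curves.

You can describe the result as delayed fibril formation after purification. Removal of pre-existing seeds is the likely explanation, so use the monomer fraction promptly after collecting it.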